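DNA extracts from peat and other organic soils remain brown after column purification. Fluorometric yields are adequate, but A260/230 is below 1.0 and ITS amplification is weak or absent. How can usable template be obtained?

The likeliest cause is co-extracted humic substances, which give the brown colour, lower A260/230 and inhibit polymerase. Dilution plus BSA often solves this without further purification.

Test a few extracts neat and at 1:10, 1:50 and 1:100, with BSA at about 0.4 µg/µL in the reaction. In parallel, spike each with fungal DNA known to amplify. A suppressed spike confirms inhibition. If the spike amplifies but the sample does not, suspect scarce or degraded fungal DNA and check it on a gel. Then work through these steps as needed:

1. Use the least dilution that amplifies reliably, ideally with an inhibitor-tolerant polymerase. Because ITS is multicopy, 0.1 to 1 ng of template is often enough, although heavy dilution loses rare taxa.
2. Clean stubborn extracts with a dedicated inhibitor removal product, such as Zymo OneStep or DNeasy PowerClean Pro, or a spin column packed with PVPP. Another ordinary silica column or ethanol precipitation usually carries humics along with the DNA.
3. If an extract becomes colourless but still inhibits and has a low A260/230, suspect residual guanidine or wash buffer. Clean it with magnetic beads and two 80% ethanol washes, and add an extra wash and dry spin to future column preparations.
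4. If the colour persists, re-extract with PowerSoil Pro using less material, about 50 to 100 mg of dried peat, since overloading overwhelms inhibitor removal. Dry peat soaks up lysis buffer, so add enough to leave free liquid. CTAB with PVP followed by column cleanup is a cheaper alternative.
5. For irreplaceable extracts, run the DNA on a 0.8% agarose gel and recover the high molecular weight band. The brown material migrates ahead of it, but expect some loss of yield.

Judge success by amplification, since extracts with poor ratios often work well. Humics can also distort fluorometric readings, so quantify again after cleanup. For community comparisons, apply the same treatment to all samples and carry a blank through it.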